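Give a dissolved molecule enough surface, and many faint attractions can hold it as well as one specific bond. Keep that in mind whenever a material is called inert.

RNA biologists use nitrocellulose to trap RNA crosslinked to protein, expecting the rest to pass through. Some membranes keep uncrosslinked RNA as well, exaggerating the bound signal. The mechanism there is unknown.

Chemists enclose the dye pyranine in tiny lipid sacs and find that it gives up protons more slowly under light, probably because it lingers at the membrane. The shared pattern is a holder that alters the reading.

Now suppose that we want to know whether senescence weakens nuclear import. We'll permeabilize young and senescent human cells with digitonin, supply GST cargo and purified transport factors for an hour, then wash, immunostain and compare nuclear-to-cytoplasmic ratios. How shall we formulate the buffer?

Where is our holder? It is the framework of the emptied cell, with ample surface for stray binding. Like the nitrocellulose, it contributes whatever it keeps to the image. If senescent cells keep more, we could announce an import defect that doesn't exist.

Cargo does stick to cytoplasmic remnants, so we'll add 0.01% Triton X-100. You might predict leaky nuclei, but in the little testing done, they still exclude antibodies and accumulate cargo, with slightly less background than 1% BSA gives. Senescent envelopes may differ, so we'll check antibody and dextran exclusion in both populations, with and without Triton, before comparing their ratios.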